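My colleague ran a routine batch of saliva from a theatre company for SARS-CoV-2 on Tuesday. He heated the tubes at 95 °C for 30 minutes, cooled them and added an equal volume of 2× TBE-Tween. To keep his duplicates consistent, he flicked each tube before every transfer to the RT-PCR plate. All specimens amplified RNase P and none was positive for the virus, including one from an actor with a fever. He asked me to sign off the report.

The flick before every transfer is what matters here. With no extraction step, it sends saliva particles into the wells, where they probably inhibit the reaction. Ct values can rise past the cutoff, and duplicates can agree because both are falsely negative.

I would hold the report and repeat the batch. He should finish mixing when the buffer goes in, then leave the tubes standing at room temperature for at least five minutes. Each 15 µL of master mix should receive 5 µL of supernatant, with no agitation between wells.

Not every laboratory finds that this helps, so he should verify it on a few dozen individual negative salivas, spiked with inactivated virus before heating. Replicates run mixed and settled will show whether detection and Ct improve.

His RNase P results do not establish that the negatives are real. Even settled specimens sometimes lose viral signal while that control behaves normally. A separately spiked aliquot checks this better, and the feverish actor needs RNA extraction or a swab if the repeat is negative.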